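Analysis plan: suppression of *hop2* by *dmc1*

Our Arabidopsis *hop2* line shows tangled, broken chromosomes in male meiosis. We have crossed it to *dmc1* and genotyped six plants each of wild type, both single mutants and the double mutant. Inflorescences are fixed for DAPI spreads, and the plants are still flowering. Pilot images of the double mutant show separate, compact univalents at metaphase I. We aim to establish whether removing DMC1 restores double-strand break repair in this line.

The primary outcome will be fragmentation at anaphase II to early telophase II. Metaphase I cannot settle the question, because a broken chromatid may look whole until it leaves its sister. Cohesion probably holds the pieces in place, although this explanation has not been tested directly.

1. We will find at least 50 deciding cells per genotype, drawn from several plants.
2. We will record fragment numbers and bridges, since the percentage of damaged cells can saturate and conceal partial repair. Unequal segregation of whole chromosomes will not count as breakage.
3. Metaphase I, anaphase I and metaphase II will each be tabulated separately.
4. For each plant and stage, we will divide fragmented cells by cells scored, and compare genotypes with plants as replicates.
5. We will count seeds per silique, expecting full rescue to approach the low yield of *dmc1*.

We will claim restored repair only if anaphase II fragmentation stays near the *dmc1* level and breaks are shown to form. Tidier univalents followed by widespread fragmentation will be reported as a milder phenotype with defective repair.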